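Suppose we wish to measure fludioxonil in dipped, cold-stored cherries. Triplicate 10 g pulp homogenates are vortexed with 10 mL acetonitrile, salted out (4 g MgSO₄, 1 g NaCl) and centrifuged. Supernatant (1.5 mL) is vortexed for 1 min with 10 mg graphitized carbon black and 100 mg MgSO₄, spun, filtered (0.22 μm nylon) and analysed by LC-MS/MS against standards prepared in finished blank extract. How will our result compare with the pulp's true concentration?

This is a QuEChERS extraction. Acetonitrile mixes with the water in the pulp, and the salts then force it into a separate layer. Fludioxonil is neutral at fruit pH and fairly hydrophobic (log P about 4), so nearly all of it enters that layer. With 10 g of pulp and 10 mL of solvent, each millilitre of extract represents about 1 g of sample. Graphitized carbon then removes pigments, and MgSO₄ removes residual water.

Standards prepared in finished blank extract correct for ion suppression or enhancement, but not for earlier losses, so could the carbon take out the fludioxonil too? Serious losses mainly affect flat, rigid molecules such as hexachlorobenzene or thiabendazole, and they grow with the sorbent dose. Fludioxonil's two ring systems can twist about the bond joining them, the dose is modest at about 7 mg/mL, and both acetonitrile and co-extracted pigments compete for the surface. Any loss should therefore be small. Acetonitrile likewise keeps the compound from sticking appreciably to the nylon filter.

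Our result should be close to the pulp's true concentration, as a rough estimate within 10–20%, which is ordinary for residue analysis. A reading of 1 µg/mL in the undiluted extract corresponds to about 1 mg/kg in the pulp.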